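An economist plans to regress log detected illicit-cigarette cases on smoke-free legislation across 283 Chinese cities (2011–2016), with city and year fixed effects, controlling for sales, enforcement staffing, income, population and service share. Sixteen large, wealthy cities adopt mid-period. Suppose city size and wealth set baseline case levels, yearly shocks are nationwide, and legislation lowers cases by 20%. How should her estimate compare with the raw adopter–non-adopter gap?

Her estimate should be about −0.22 log points, corresponding to the true 20% reduction, since ln(0.8) is approximately −0.223. The raw adopter–non-adopter gap should be more positive, and could easily have the opposite sign, assuming larger, wealthier cities have more detected cases.

The raw gap combines the law's effect with the cities' pre-existing differences. For illustration, if adopters would otherwise record three times as many cases as other cities, legislation would bring them down to 2.4 times as many. A simple comparison after adoption would show a gap of about +0.88 log points, even though the law had reduced cases.

City fixed effects remove those baseline differences by comparing each city with itself. Year fixed effects remove nationwide shocks, such as a tax change or national enforcement campaign. What remains is the change in adopting cities relative to the simultaneous change elsewhere.

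It may seem troubling that the adopters are unusually large and wealthy. That would bias the estimate if such cities were also on different underlying trends. Here, size and wealth set levels and yearly shocks are shared, so the groups would have moved in parallel without legislation. Differences in adoption date are likewise harmless when the effect is a common, constant 20%. The covariates account for other changes within cities, taking the 20% as the effect at given sales and staffing.

With only sixteen adopters, her estimate will have appreciable sampling error, so she should report a confidence interval clustered by city. It should nevertheless centre near −0.22, while the raw gap understates the reduction or makes the legislation appear to increase cases.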